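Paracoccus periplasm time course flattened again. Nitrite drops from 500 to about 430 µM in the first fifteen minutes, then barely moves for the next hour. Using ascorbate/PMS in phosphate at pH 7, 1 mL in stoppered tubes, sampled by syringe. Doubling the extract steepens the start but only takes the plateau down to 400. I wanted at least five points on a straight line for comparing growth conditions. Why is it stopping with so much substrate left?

Most likely NO is accumulating and inhibiting the cytochrome cd1 nitrite reductase, since NO reductase stays behind with the membranes. More extract just reaches a similar inhibitory level sooner.

- Run 1 mL in stirred 20 mL vials under argon so NO escapes, or sweep the headspace with humidified argon.
- Degas solutions and flush syringes, because oxygen consumes reductant and recycles NO to nitrite.
- To confirm, flush one stalled tube with argon and give another fresh anoxic ascorbate/PMS. Recovery with flushing points to NO, and with reductant to donor exhaustion. Inhibition can reverse slowly, so also try a reaction swept from the start.

If it still curves, add equal amounts of one washed membrane preparation from denitrifying cells, including a membranes-only blank. Sample every minute or two for your five points.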